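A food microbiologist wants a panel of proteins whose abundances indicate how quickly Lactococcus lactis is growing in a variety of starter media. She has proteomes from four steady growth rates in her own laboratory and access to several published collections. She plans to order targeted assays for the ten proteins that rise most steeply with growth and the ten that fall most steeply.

She should choose the panel from slopes combined across all suitable studies before ordering any assays.

**1. Why not rank the proteins using her own cultures?**

The extremes of a four-point ranking favor lucky errors and responses peculiar to her medium. Some chosen markers could move in the opposite direction elsewhere.

**2. How should she calculate the ranking?**

She takes each wild-type, steady-state dataset with at least a twofold spread in growth rate and fits ln(copy fraction) against that rate. Fitting them separately keeps differences in laboratory baseline out of the slopes. From each slope k and its standard error SE, she computes Σ(k/SE²)/Σ(1/SE²) for proteins covered by most datasets. She checks that signs agree and that no small study has captured the weight by chance.

**3. How can she tell whether she has enough data?**

She redraws the conditions at random about 100 times at several sample sizes and recomputes the slopes. She then tracks a standardized association, such as their correlation with slopes from a dataset kept aside. Continued improvement at the largest size suggests that noise still affects her choices.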